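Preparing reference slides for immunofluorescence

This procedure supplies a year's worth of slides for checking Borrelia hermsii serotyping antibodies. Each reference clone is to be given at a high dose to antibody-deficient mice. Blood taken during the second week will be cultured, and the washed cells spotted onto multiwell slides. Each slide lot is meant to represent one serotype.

The customary practice is to label slides after the injected clone, but that clone can switch its surface protein gene without antibody. Expect late cultures to include variants, which can make a good antibody appear to stain incompletely.

1. Save the inoculum, plus day-3 and late blood from a few mice. Keep direct and cultured portions of each. You might suspect the mouse, but don't bet against the stock or the broth yet.
2. Amplify the vmp expression locus from every portion, then compare HindIII digests and sequence traces. Added bands or doubled peaks reveal variants, even while the founder remains plentiful.
3. Run a mixture of known proportions alongside, because a negative result needs a detection limit.
4. If only late blood is mixed, give a harvest near day 3 the first shot, and see whether it provides enough cells of adequate purity.
5. If the inoculum is mixed, try recloning. If only cultured portions are mixed, try less time in broth. An earlier bleed would address neither stage.
6. Type each production culture separately, since one mixed culture can spoil a pool. Spot slides only from those that pass.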